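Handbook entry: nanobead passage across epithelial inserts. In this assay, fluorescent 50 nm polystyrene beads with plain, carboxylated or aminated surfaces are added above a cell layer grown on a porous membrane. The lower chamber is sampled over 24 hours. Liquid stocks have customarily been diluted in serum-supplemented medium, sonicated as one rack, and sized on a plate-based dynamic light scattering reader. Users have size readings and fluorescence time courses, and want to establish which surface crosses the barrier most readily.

Choose the mixing treatment separately for each surface. Sonicating the whole rack can aggregate the aminated beads alone, and altered passage of those clusters would be mistaken for an effect of surface chemistry.

1. Read each stock in water. A polydispersity index (PDI) below about 0.08 means there is little for sonication to break apart. Powders and clumped stocks may still need it.
2. Dilute each stock in the assay medium and divide it in two. Vortex one part, sonicate the other, and read both at once, with wells of medium alone to show the serum background. This is the most important step, because it separates the effect of handling from that of the medium. Do it even if the zeta potential is near zero, since nearly neutral beads can remain mostly single at first.
3. Drop sonication wherever it alone produces broader or larger peaks. If both parts look bad, investigate the medium, bead concentration and stock, because sonication cannot be the whole explanation.
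4. Adopt the mildest treatment that repeatedly gives one main peak near bead size and a PDI of about 0.2 or below. Try vortexing first for aminated beads. The inserts need comparable dispersions, even when these take different treatments.
5. Check by electron microscopy that most beads are single, with only occasional pairs or triplets. Scattering from small particles rises roughly as diameter to the sixth power, so the reader overstates rare clusters.
6. Prepare aminated suspensions immediately before loading, and size all types again after 24 hours at 37°C. Even vortexed aminated beads can form small aggregates over a day, which must be considered when interpreting late samples.

The supporting evidence is limited to one supplier, size, medium and sonication setting, and the mechanism is unknown. Repeat step 2 whenever materials or equipment change.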